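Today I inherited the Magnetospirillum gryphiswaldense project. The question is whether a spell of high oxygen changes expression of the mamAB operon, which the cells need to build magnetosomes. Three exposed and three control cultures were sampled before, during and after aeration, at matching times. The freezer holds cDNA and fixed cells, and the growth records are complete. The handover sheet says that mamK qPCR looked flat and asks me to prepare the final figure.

These Cq values arose from RNA fragments carrying one small piece of mamK. The operon is long, and transcripts could begin inside it, stop partway or be cut into pieces with different lifetimes. Oxygen might affect any of those processes. So I have a result for mamK, while its neighbors could have moved in either direction. Showing that RNA spans the gene junctions would not resolve this.

My main job is to measure the rest. I will list every gene by role, including membrane formation, iron transport, crystal formation and chain assembly, and place an amplicon in each. If cDNA runs short, I will cover all roles and known transcription units, with several crystal-formation genes, and say what I omitted.

I need all the time points, including recovery, because genes may respond at different times. The fixed cells can give me magnetosomes per cell, and growth rate will indicate stress. I should expect particle counts to lag behind RNA.

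Once efficiencies check out near 100%, I will subtract mean reference Cq from each target Cq. Control minus exposed values of this ΔCq give log2 fold changes. Each gene gets its own curve and confidence intervals, since pooling could hide opposing movements.

To test agreement, I will fit gene, oxygen, time and all interactions to ΔCq, treating culture and RNA sample as random effects. The terms combining gene with oxygen answer that question, whereas comparing separate p-values does not. For any discordant pair, I will see whether their Cq difference moves with oxygen, bypassing the references, and confirm with fresh amplicons.

I know of little evidence on how common such disagreement is, so mamK may yet prove representative. If the genes differ, I will show which follow magnetosome number. I will write "no effect" only if every interval excludes a meaningful change, defined beforehand. For now, my caption names mamK and says the other genes are untested.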